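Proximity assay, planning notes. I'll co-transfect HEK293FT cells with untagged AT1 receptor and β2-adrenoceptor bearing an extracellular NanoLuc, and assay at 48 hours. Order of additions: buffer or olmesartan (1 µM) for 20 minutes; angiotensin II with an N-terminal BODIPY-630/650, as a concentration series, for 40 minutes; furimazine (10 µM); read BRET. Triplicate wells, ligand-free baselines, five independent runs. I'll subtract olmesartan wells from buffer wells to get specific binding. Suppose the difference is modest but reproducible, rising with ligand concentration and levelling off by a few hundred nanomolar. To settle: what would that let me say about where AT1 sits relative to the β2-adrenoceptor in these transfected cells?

If this experiment misled you despite clean controls, the fault would have to be something that olmesartan removes, since free dye and ordinary membrane sticking largely subtract out. One candidate is labelled angiotensin II binding the tagged β2-adrenoceptor itself, putting dye beside NanoLuc with no AT1 involved. That would require both an angiotensin peptide to bind an amine receptor with submicromolar affinity and a selective AT1 antagonist to compete there at 1 µM. The hydrophobic dye might encourage some sticking, but that should be much the same with or without olmesartan. Both conditions holding is very unlikely, and wells lacking AT1 would confirm this cheaply. A saturable, displaceable signal is much better explained by ligand bound to AT1.

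The other candidate lies in the interpretation. Olmesartan clears ligand from AT1 that is merely passing a donor just as it does from AT1 in a complex. The plateau doesn't separate these, because it reflects AT1 filling with ligand. At a rough transient-expression density of a thousand receptors per square micrometre, about a quarter of donors would have an AT1 within 10 nm by chance, which could account for a modest signal. That matters greatly for a claim of specific association, but those receptors would still really be close together, as transfer becomes negligible much beyond that distance.

You could therefore say that, in these transfected cells, some ligand-occupied AT1 lies close to the tagged β2-adrenoceptor, with dye and luciferase within roughly 10 nm. Report that as proximity. It doesn't establish direct contact, the fraction of receptors involved, or their arrangement before agonist or at native expression. To go further and claim a heteromer, you would need the signal to persist at low AT1 density and exceed that from an unrelated NanoLuc-tagged surface protein at matched expression.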